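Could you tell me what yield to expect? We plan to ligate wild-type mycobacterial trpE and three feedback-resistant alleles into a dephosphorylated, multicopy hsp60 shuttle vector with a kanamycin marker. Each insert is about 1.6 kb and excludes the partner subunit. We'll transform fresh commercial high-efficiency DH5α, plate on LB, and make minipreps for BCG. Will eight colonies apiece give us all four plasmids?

Most people would ask about competence first, but fresh commercial cells should be ample for this ligation. What catches my eye is that three constructs combine an always-on promoter with an enzyme freed from feedback. When neither the amount of an enzyme nor its activity is restrained, it can upset metabolism enough to stop its host growing.

Your first host is DH5α, which recognises hsp60 and has its own need for chorismate, TrpE's substrate. Expect the wild type, but possibly no correct variants, however many colonies you pick. Any rare variant clone may carry an inactivating change that would later make the allele look useless.

The evidence is limited and toxicity is only the likely explanation, but such alleles can fail outright in DH5α. Please don't assume that LB or leaving out the partner subunit makes them harmless.

Send the wild type through E. coli as planned. Desalt the variant ligations and electroporate them directly into BCG, spreading the entire recovery on 25 µg/mL kanamycin because ligations transform poorly. After about three weeks, screen by junction PCR and sequence the promoter and whole gene from amplicons. Don't rescue the plasmids into E. coli for sequencing, as they would meet the same obstacle.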